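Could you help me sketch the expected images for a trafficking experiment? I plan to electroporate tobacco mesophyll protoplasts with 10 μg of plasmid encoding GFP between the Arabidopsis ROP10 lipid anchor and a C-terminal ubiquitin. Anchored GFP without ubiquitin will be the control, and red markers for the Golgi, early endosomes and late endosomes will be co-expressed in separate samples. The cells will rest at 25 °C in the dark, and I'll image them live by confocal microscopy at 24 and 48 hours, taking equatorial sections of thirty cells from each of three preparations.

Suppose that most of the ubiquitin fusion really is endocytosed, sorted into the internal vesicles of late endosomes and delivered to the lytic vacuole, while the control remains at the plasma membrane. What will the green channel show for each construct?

Let's follow one ubiquitin fusion molecule. We start on the inner face of the plasma membrane, get endocytosed, and pass through early and late endosomes. There we bud into an internal vesicle, which is released into the vacuole and broken down. Our GFP is now loose in the vacuolar sap, where it waits for hours.

Do we still fluoresce after that wait? The sap is acidic and full of proteases, so we could disappear. However, the folded GFP barrel resists proteolysis, and its rapid destruction in plant vacuoles is strongly promoted by light. These cells rest in darkness, so we should accumulate. A pH of roughly 5.5 to 6 dims us, and the large volume dilutes us, but a day or two of delivery should leave a detectable pool.

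Then we travel to the microscope and finally see light. A few minutes of handling and scanning is unlikely to clear that pool, although hours on a bright bench could, so we keep waiting samples covered.

For the ubiquitin fusion, we therefore draw a diffuse, modest green glow filling the central vacuole, probably clearer at 48 hours, with a weak or absent surface rim. We add some cytoplasmic puncta that overlap the endosomal markers, especially the late one, and largely miss the Golgi. The vacuole is filled without a bright tonoplast outline, because the cargo arrived in internal vesicles. For the control, we draw a sharp green ring at the plasma membrane around a dark vacuole.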